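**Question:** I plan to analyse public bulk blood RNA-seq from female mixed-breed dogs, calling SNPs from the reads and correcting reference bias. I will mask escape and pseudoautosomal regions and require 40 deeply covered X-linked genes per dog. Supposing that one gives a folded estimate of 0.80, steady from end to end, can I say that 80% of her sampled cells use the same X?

**Best answer:** The usual objection is sampling noise, but 40 well-covered genes take care of that.

What remains is that you are giving one explanation to a signal with several possible contributors. An overlooked contributor gets absorbed into the answer, however precise the fit. In brain imaging, regressing diffusion signal on fibre dispersion also picks up myelin density, and the wrong explanation can win with near certainty.

Your overlooked contributor would be allelic imbalance extending beyond the X. Some public dog samples have it despite bias correction, perhaps from contamination, pooling or chimerism. You could therefore report strong skew in a dog with little or none.

On its own, your 0.80 shows only X-linked allelic imbalance. Take the two autosomes closest in size to the X and redo the calling, filtering and folded fit with the same thresholds. Exclude her if either gives 0.60 or higher. Dogs sometimes fail on just one, and that still counts, since whatever affects it might affect the X. If both stay below 0.60, you can say roughly 80%.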